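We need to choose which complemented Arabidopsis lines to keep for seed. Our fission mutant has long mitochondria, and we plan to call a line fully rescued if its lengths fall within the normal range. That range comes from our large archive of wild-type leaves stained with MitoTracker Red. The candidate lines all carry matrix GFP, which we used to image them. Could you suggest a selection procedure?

First rebuild your normal range from unstained wild-type plants carrying the same GFP reporter. MitoTracker Red can raise apparent length, so your archive could let a partly rescued line pass as normal. Evidence on the size of that shift is slim, so you cannot simply subtract it.

Grow wild type alongside the candidates, image the same cell layer, and segment identically. Decide what difference you would tolerate, then compare groups using one median length per plant. Keep lines whose confidence interval for the difference from wild type lies within that tolerance.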